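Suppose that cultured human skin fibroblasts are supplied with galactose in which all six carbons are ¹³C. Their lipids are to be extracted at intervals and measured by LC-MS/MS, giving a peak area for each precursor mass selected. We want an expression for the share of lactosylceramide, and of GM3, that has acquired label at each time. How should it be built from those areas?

Begin by counting positions. Each lipid contains two hexoses, one glucose and one galactose. A labeled hexose adds 6 × 1.00335, or 6.02, so a singly charged precursor with n of them lies at the unlabeled m/z plus 6.02n.

If the tracer filled only the galactose position, n could not exceed 1. In these cells it reaches both, probably because an epimerase turns labeled UDP-galactose into UDP-glucose. There are therefore three areas to measure, A₀, A₆ and A₁₂, and the expression follows:

Labeled fraction = (A₆ + A₁₂) / (A₀ + A₆ + A₁₂).

The doubly labeled term dominates the numerator. Even with 25 mM glucose present, A₆ represents less than a third of the labeled molecules, so the familiar A₆ / (A₀ + A₆) comes out too low.

Dilution arithmetic might suggest raising the numerator by withdrawing glucose. That assumes the cells carry on unchanged, whereas withdrawal may actually reduce labeling. So supply 2.5 mM tracer in ordinary 25 mM glucose DMEM, acquire all three masses, and use the full expression.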